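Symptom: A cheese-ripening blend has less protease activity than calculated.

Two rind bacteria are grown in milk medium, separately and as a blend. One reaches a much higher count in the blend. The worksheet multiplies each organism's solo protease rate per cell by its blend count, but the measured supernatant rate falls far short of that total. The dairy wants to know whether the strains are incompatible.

Accumulated enzyme can stop rising while cell numbers keep climbing, so the worksheet may be predicting protease that neither strain would make even alone.

Grow each separately to densities covering its solo and blend counts, holding substrate and harvest time constant. Fit rate = un/(K + n), where n is density, u the ceiling and K the half-saturation density, and check whether simple proportionality fits as well. After confirming that supernatant rates add, total the fitted rates at the blend counts. Show the unscaled monoculture sum alongside. Suspect reduced secretion only if activity falls clearly below the fitted total.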